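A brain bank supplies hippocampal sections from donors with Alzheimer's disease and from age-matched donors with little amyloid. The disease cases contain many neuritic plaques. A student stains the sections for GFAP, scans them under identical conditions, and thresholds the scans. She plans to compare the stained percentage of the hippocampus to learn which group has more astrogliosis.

**1. Would a lower percentage in the disease group rule out astrogliosis?**

No. GFAP can accumulate around plaques while fading in the tissue between them. If the loss is larger, overall coverage falls despite a strong local reaction.

**2. What should she calculate?**

She should filter her existing masks by object size, without watershed or hole filling, to retain only large clusters. Pooling each donor's sections, total coverage is 100 × positive area / region area, and clustered coverage is 100 × retained area / region area. She should present both for each subregion, since these can disagree too. Raised clustered coverage with a flat or reduced total suggests focal astrogliosis.

**3. What must she verify?**

The starting cutoff of 1400 µm² comes from mouse sections, and human astrocytes are larger. She must tune it on pilot scans to exclude most single cells, then fix it. Evidence for falling totals is limited and mixed, so she should examine overlays and test nearby settings. Calling the clusters plaque-associated requires an amyloid co-stain.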